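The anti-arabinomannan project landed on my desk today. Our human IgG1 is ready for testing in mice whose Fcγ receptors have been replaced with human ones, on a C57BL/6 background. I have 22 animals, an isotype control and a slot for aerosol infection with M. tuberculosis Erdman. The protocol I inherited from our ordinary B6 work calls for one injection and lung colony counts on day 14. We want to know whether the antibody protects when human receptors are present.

First I need to think about what the controls will carry. Despite their background, untreated humanized mice can have fewer lung bacteria than B6 at two weeks and catch up by four. Day 14 might leave too little room to show protection.

With animals for only one harvest, I will choose day 21 and give 50 μg intraperitoneally on days −1 and 10 to maintain exposure. Anti-human antibodies are a weak reason to finish sooner, since they tend to rise at four to five weeks. I will still compare baseline and harvest titers.

For 80% power I need about 16 × (SD/difference)² mice per group, in log10 counts, using this line's own SD. Lungs stay primary because spleens may still yield nothing, and I will treat undetectable counts as left-censored.

Day 21 is a default resting on one laboratory's evidence. When we have spare mice, I will compare untreated animals of both strains at two, three and four weeks. For now, I must confirm that control counts leave room for the expected drop.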